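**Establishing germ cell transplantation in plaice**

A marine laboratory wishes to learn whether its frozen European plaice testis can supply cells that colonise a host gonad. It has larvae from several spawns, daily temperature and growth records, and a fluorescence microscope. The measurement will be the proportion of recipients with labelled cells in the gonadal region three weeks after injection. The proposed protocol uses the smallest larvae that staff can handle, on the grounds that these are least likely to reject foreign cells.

This proportion reflects the recipient's development as well as the quality of the cells. In another flatfish, Senegalese sole, about a quarter of larvae injected as metamorphosis begins can be expected to incorporate cells. Earlier or later injection loses more than half of that yield. A protocol confined to the smallest larvae may therefore make sound tissue look poor.

The sole optimum, near 10 days and 5.2 mm at 22 °C, is only approximately known, and its mechanism is unsettled. The corresponding stage in plaice must be found directly.

1. **Bracket metamorphosis.** Allocate larvae from every spawn to injection before, at the start of, late in and after metamorphosis. Use hatchery records to forecast these stages, and confirm them by daily inspection, since cold water slows development. Include larvae with early eye migration in the onset group.
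2. **Prepare expendable cells.** The sole procedure uses testis fragments frozen in L-15 containing 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Dissociate the thawed fragments and label the cells with PKH26.
3. **Inject uniformly.** Begin with one minute in 75 mg/L MS-222 in seawater, followed by about 13 nL delivered into the peritoneal cavity through a ground 40–60 µm needle opening. Verify tolerance on a few plaice first.
4. **Rear with controls.** Keep replicate batches at a temperature suited to plaice. Uninjected siblings of each age show natural mortality and background fluorescence.
5. **Score each stage.** After three weeks, calculate incorporation as larvae with labelled cells in the gonadal region divided by larvae examined. Tabulate survival separately.
6. **Scale up.** Adopt the stage that does consistently well across spawns. Divide the desired number of positives by the product of its survival and incorporation fractions, and inject somewhat more than that.

A positive score shows that donor cells have reached the gonadal region. It does not establish that they will form gametes.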